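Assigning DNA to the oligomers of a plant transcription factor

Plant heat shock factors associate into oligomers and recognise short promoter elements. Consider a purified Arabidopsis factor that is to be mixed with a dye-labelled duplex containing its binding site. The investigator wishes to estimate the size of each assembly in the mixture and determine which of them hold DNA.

Begin by testing whether the probe stays with the lightly fixed factor during cold SDS-PAGE. Native gels confound size with shape and charge, whereas this approach can display apparent size and retained DNA together. Glutaraldehyde's poor reaction with duplex DNA is no reason to dismiss it: fixed human and mouse p53 keep short duplexes through such gels. For a plant factor, retention has to be demonstrated.

Prepare the binding reaction alongside probe alone, factor alone, and a non-binding protein with probe. To each 50 µl sample, add 5 µl fresh 0.25% glutaraldehyde and incubate for 20 minutes at 25°C. Load without heating, after equal times in SDS, on a 4–12% MOPS SDS gel. Electrophorese at 4°C and 150 V for about 3.5 hours, image the label, and then stain the protein.

An absence of oligomers calls for adjusting the fixation. Oligomers with no dye above the controls have lost the DNA or never bound it, and call for a native gel shift. Where their dye exceeds the controls, use the paired images to identify the DNA-carrying assemblies.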